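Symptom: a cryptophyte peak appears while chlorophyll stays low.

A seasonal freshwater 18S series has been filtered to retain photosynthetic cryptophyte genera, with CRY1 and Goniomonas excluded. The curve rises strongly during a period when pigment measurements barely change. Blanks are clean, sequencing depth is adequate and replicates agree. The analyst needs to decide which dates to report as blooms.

**Likely cause:** The retained reads may include heterotrophs. Cryptophytes with no visible chloroplast can be abundant and seem to receive the same names as their photosynthetic relatives, so excluding known lineages misses them. Copy number and declines in other taxa can also raise read shares.

**Fix:** Rebuild the curve from cells. Count chloroplast-bearing cryptophytes in matching Lugol samples, plot their concentration by depth, and take bloom dates from that plot. Do not rescale reads by a constant, because the pigmented fraction varies between dates.

**Confirmation:** This explanation rests on little evidence, so test it on suitably fixed filters. Hybridize separate sections with CryptoB and a CRY1 probe by CARD-FISH, counterstain with DAPI, and record chloroplast autofluorescence in each labeled cell. Verify probe specificity and include a known phototroph as a fluorescence control. Aplastidic cells far in excess of CRY1 support the diagnosis.

**If no cells were kept:** Seek monitoring counts. Failing that, label the curve "cryptophyte 18S relative abundance, plastidic and aplastidic combined," and do not call the peak an algal bloom.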